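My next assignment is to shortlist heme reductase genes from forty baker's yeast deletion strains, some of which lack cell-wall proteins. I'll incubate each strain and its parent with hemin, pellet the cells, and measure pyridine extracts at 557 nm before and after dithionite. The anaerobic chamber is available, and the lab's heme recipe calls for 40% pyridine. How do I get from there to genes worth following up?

The reading before dithionite counts ferrous heme whether it formed during incubation or after extraction began. Yeast pellets extracted with 40% pyridine can give a signal that keeps increasing, and in a screen that could hide the weak reducers I'm hunting. It's an open question whether baker's yeast or its wall mutants do this, so I'll settle the extractant first.

I'll take matched pellets of the parent and a few wall mutants, extract at 10%, 20% and 40%, and rescan them over time next to cell-free hemin with the same final pyridine. If just the extracts increase, I'll pick the lowest steady concentration with usable recovery. If 10% increases too, I'll try briefer contact. Rising controls mean trying fresh reagents and less pyridine, while falling signals mean keeping oxygen out. If everything is flat, I'll use 10%.

Assuming 10%, this is my routine in the chamber:

1. Each morning I'll make 10% and 40% pyridine in 0.2 M NaOH, leaving out ferricyanide, and deoxygenate both for 1–2 hours.
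2. I'll hold 5–10 OD600 units of washed cells at 30 °C in 500 µL of degassed phosphate-buffered saline (PBS) containing 5 µM hemin, with tubes for time points spanning several hours.
3. I'll spin, discard the liquid, suspend the pellet in 600 µL of 10% reagent for 1–2 minutes, and spin again at top speed.
4. I'll bring 500 µL of extract to 20% pyridine with 125 µL of PBS and 375 µL of 40% reagent.
5. With 900 µL sealed in a cuvette, I'll record four 500–600 nm scans within 15 minutes, then another after adding 10 µL of 0.5 M dithionite in 0.5 M NaOH.

Once blank and baseline are subtracted, percent reduced is 100 × A557 before / A557 after. I'll fit that against incubation time and shortlist the deletions whose slopes are reproducibly below the parent's.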